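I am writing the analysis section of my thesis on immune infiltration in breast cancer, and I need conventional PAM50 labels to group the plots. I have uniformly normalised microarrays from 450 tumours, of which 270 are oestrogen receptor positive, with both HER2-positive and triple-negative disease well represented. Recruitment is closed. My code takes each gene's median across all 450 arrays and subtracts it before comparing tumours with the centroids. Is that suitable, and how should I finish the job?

Yes, ordinary median centring suits this dataset.

Extra care is needed when analysts obtain the customary 60% receptor-positive reference by sampling tumours at random. Each sample yields slightly different medians, and tumours poised between two subtypes change sides, typically around 5% of a cohort and sometimes more on arrays. Recentring on an unweighted average of preliminary subtype means suppresses most of that variation.

Your 270 out of 450 is already 60%, and your code uses every array. You therefore have the conventional composition without any random selection, and the same input will always give the same labels. There are no seeds to compare and no variation between runs to suppress.

Finish the analysis as follows.

1. Confirm that the intensities are on the log2 scale.
2. Map the probes to the 50 genes, using one documented rule wherever a gene has several probes.
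3. Compute centred(g,i) = x(g,i) − median(g), where x(g,i) is the value for gene g in tumour i and the median covers all 450 tumours.
4. Line the genes up with the published centroids, and obtain five Spearman correlations for each tumour.
5. Label each tumour according to its largest correlation, and note the gap to the second largest.
6. Tabulate the labels against receptor status to catch gross errors. Most luminal tumours should be oestrogen receptor positive, and most Basal-like tumours should be negative.
7. Archive the sample list, probe mapping, medians and code.

In the thesis, state that the full cohort served as the reference and give its receptor composition, because a different mix could produce different calls. Identify the tumours with narrow gaps in a supplementary table, as their biology may be intermediate even though the calculation repeats exactly. You can then group your infiltration plots by these labels.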